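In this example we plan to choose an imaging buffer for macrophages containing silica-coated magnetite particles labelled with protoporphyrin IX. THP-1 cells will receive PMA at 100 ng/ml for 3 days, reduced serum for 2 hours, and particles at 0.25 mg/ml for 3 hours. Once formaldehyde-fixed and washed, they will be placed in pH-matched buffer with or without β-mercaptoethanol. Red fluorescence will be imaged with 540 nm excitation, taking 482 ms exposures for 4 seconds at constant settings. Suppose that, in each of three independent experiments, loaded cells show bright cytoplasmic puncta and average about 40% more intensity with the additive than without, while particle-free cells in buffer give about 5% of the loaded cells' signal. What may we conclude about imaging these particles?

My first question is whether the extra light comes from the particles, since fixed macrophages have some fluorescence of their own and β-mercaptoethanol might alter it. If I call the loaded cells' signal without additive 100, the background is about 5 and the signal with additive is 140. To explain that rise, autofluorescence would have to go from 5 to 45, roughly ninefold. I see no good reason for a thiol to do that to red emission in fixed, washed cells at matched pH. Even a doubling would supply only an eighth of the gain. The bright puncta also fit particles concentrated in endosomes or phagosomes, so I would set this explanation aside.

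Next I wonder whether the dye emits more strongly or simply survives longer. Protoporphyrin IX generates singlet oxygen under illumination and can be bleached by it, while a thiol can scavenge reactive species and alter the dye's dark states. Four seconds at 482 ms gives about eight frames, and bleaching could be appreciable even within the first if the illumination is strong. Protection could therefore account for much of the difference. That matters for explaining the effect, but either mechanism delivers more usable light during this acquisition. Comparing the first and last frames would help show whether slower fading contributes, although the average alone cannot tell me.

I would conclude that the labelled particles are readily detectable in these fixed THP-1 macrophages, and that β-mercaptoethanol reproducibly increases the recorded signal by about 40% with 540 nm excitation over four seconds. I would choose the buffer containing it for this protocol. Because it is added after loading and fixation, the gain reflects better detection and says nothing about increased uptake. I would not extend the result to live cells or long acquisitions, or claim a higher intrinsic quantum yield.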